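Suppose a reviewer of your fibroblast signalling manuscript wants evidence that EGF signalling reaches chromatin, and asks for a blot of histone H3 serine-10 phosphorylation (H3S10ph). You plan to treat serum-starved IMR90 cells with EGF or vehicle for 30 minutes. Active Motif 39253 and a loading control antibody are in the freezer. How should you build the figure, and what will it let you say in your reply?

Work forward from what produces a band.

A band reports the phosphorylated tails that the antibody can bind. Serine 10 may be phosphorylated on an otherwise unmodified tail, or beside a dimethylated lysine 9, giving H3K9me2S10ph. That dimethylation blocks binding of 39253, so the second form drops out of its signal.

The difference between lanes therefore depends on which form increases. In starved IMR90 cells at 30 minutes of EGF, the detectable increase is in the dual mark. It follows that your planned blot can stay flat while phosphorylation rises, and you could wrongly tell the reviewer that serine 10 does not respond.

Recovering that signal takes an H3K9me2S10ph antibody, such as Millipore 05-1354. Because it does not recognize S10ph alone, the figure needs both probes. Results differ between labs, and some do detect induced H3S10ph in fibroblasts, so the pair also serves to check your own cells.

1. Establish what each antibody binds by spotting unmodified, K9me2, S10ph and K9me2S10ph H3 tail peptides on nitrocellulose at 0.5 and 1 µg. The dual-mark antibody should recognize only the last.
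2. Starve replicate cultures for about 24 hours, then add 750 pM EGF or vehicle for 30 minutes.
3. Confirm matching cell cycle profiles, since mitotic cells can dominate the signal.
4. Blot the same lysates with both antibodies and the loading control.
5. Calculate R = mark intensity / loading control intensity for each lane, then fold change = R / mean vehicle R for that mark. Each needs its own baseline because raw intensities from different antibodies are not comparable.

If only the dual mark climbs, your usual probe is missing the response. In that case, submit both panels and reply that EGF increases serine-10 phosphorylation on tails dimethylated at lysine 9.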